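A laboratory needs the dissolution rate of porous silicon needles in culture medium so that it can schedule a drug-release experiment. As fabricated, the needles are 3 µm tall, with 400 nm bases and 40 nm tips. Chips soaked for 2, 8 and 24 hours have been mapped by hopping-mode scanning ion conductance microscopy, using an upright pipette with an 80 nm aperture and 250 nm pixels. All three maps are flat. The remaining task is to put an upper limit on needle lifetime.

These maps cannot limit the lifetime, because intact needles could look equally flat. One might expect a blunt probe simply to widen each needle, but the instrument records height only when the current falls to its setpoint. A wall almost parallel to the pipette obstructs little current, allowing descent to the substrate.

First calculate the wall angle from vertical, arctan[(base width − tip width)/(2H)], where H is height. Here it is 3.4°, and the apex is narrower than the aperture and far below the pixel spacing. The entire height may therefore be missed.

Rescan with the pipette and its hopping axis inclined, for example at θ = 35° above the substrate. Hops must exceed H/sin θ, about 5.2 µm, and shadows will extend H/tan θ, about 4.3 µm. Correct the slope and calculate height as w sin θ + u cos θ, with w pointing back along the pipette and u perpendicular and upward.

No critical wall angle is established, so confirm that your settings recover an unsoaked chip's heights, checking shape and damage by electron microscopy. Only then fit height against soaking time.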